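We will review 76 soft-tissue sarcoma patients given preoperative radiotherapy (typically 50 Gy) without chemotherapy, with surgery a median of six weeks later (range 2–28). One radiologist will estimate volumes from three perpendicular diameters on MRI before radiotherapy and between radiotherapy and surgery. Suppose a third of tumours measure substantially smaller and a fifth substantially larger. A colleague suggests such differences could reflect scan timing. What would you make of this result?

Each tumour is compared with itself, so I'll start with what fails to cancel between the scans. A consistent bias from the radiologist or the ellipsoid formula largely drops out of the ratio, unless shape changes markedly. Random error remains, but a few millimetres on each diameter of a large tumour gives roughly 10–15% in volume, well short of a change such as 40–50%.

Timing doesn't cancel between patients. An early scan may catch swelling, while a late one allows more shrinkage or regrowth, and growth before radiotherapy starts is counted too. To explain the whole pattern, though, similar tumours would have to swing from substantially larger to substantially smaller, with the groups scanned at distinctly different times. The 2–28 week range describes surgery and is set by two patients. Half had surgery, and therefore their scan, within about six weeks, and very long delays are probably few. I'd expect a few weeks' difference to alter the size of a change much more often than to turn marked growth into marked shrinkage.

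Sarcomas also differ enough to produce this spread at a fixed interval. Myxoid liposarcomas often shrink dramatically, whereas high-grade pleomorphic tumours often stay the same or enlarge through haemorrhage, necrosis and oedema. That means I wouldn't equate a larger mass with more viable tumour.

I'd read the result as real variation in how these tumours change size after radiotherapy, with timing a secondary contributor. To answer the colleague, I'd plot log volume ratio against the time from the end of radiotherapy to MRI, marked by subtype, and repeat the summary without the long delays or unusually early baseline scans. I'd expect both the shrinking and the enlarging groups to remain.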